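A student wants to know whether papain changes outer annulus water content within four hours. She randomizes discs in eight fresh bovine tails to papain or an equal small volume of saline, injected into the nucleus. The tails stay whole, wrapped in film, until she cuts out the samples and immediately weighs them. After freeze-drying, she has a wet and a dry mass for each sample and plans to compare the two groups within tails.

Start with what each measurement contains. Let F be native water content, S the change from time spent in medium, and I the change from injection. Controls measure F + S + I. Treated discs measure F + S + I + E, where E is the total difference papain makes. Subtraction gives E.

When isolated discs swell freely in culture, S can be positive in the outer annulus. A negative E might then merely cancel S, leaving apparently dehydrated tissue near its native level. That design needs day 0 discs from the same animals to show which group moved. Reports of the swelling are mixed, so anyone culturing discs should check fresh against vehicle tissue.

Here, however, the discs stayed inside wrapped tails until sampling. They kept their muscle and ligament and never entered a bath, so S is zero and there is no culture swelling for E to cancel.

The planned comparison is therefore right. Calculate water (%) = 100 × (wet − dry)/wet, take papain minus saline within each tail, and report the mean difference with its confidence interval.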